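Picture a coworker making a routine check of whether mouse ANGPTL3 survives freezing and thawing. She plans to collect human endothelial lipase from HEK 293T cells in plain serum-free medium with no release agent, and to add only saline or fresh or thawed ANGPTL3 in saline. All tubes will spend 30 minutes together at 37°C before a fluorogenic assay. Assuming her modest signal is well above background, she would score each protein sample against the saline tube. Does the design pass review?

It passes. The familiar trouble with this assay comes from heparin, which is often used to release the lipase from cells. At 1 U/ml, it makes the soluble enzyme's activity fade faster at 37°C and prevents ANGPTL3 from inhibiting it. A sample containing heparin then needs a baseline containing just as much, incubated just as long.

Neither her collection medium nor her additions contain heparin, so that problem cannot arise. Harvesting this way gives a poor yield, but she has enough signal to measure. The enzyme will still lose some activity while warm, and her saline tube accounts for that by sharing the incubation.

She should keep the medium cool until mixing, use equal concentrations of fresh and thawed protein, and choose a dose below maximal inhibition so that lost potency can show. For each sample, inhibition is 1 − (ANGPTL3 rate / saline rate). She should go ahead with the saline baseline and accept the thawed protein if the two values agree within replicate variation.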